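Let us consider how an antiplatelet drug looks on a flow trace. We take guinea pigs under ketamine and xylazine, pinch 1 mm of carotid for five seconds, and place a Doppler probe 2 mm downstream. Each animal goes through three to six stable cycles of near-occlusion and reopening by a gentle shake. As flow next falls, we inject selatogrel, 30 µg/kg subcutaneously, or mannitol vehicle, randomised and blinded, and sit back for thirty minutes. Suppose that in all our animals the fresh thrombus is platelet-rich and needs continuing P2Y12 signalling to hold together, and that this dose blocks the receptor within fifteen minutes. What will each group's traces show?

Let's draw flow against time. Before injection, both groups show a sawtooth: platelets pile up at the pinch, flow slides towards zero, and our shake restores it. We inject on a downslope and then stop touching the vessel.

Now imagine we wrongly credited the drug with reopening the artery, despite stable cycles and blinding. What could we have missed? The obvious candidate is the shaking, which might leave thrombi so loosely anchored that they fall off unaided. But each shake clears the previous thrombus, and the one we are watching forms afterwards and is never shaken. Any lasting change to the wall is shared by the vehicle animals and would show up as reopening in their traces. To fake a drug effect, handling would have to differ systematically between randomised, blinded groups, which is very unlikely.

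We could also be wrong the other way, if the artery closed before the drug arrived and shut it out. A subcutaneous dose does take time, so early occlusion is plausible. However, the plug is short, its upstream face meets pulsing arterial blood, and a small molecule can permeate a fresh platelet mass. Since we have taken receptor blockade within fifteen minutes as given, and the thrombus needs that signal to cohere, this should only affect how soon it gives way.

So we expect both traces to keep falling at first. With vehicle, flow should reach zero or nearly zero and generally stay there for the thirty minutes, with perhaps an occasional brief spontaneous reopening. With selatogrel, flow should dip, possibly to full occlusion, then recover without a shake, by roughly fifteen minutes or soon after. Recovery may come in steps as fragments leave, but flow should settle near its open-vessel level with no further cycling. That pattern shows the drug dispersing an existing platelet thrombus and preventing it from rebuilding.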